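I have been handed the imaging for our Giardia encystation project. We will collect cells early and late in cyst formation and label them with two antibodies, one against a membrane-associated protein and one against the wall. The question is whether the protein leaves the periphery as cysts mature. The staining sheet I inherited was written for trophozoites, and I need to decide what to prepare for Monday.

I could wash this protein away and call it movement. Mature Toxoplasma cysts can lose peripheral GRA5 when even 0.01% saponin stays in the buffers. After fixing, I will therefore apply 0.01% saponin once for 10 minutes, then wash, block, and stain without detergent. That pulse leaves young Toxoplasma walls unstained, so each age also gets companions kept in 0.01% saponin or 0.2% Triton X-100. If only pulsed cysts keep their rims, I will suspect extraction. I cannot assume Giardia behaves alike, so I will pilot both age extremes.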